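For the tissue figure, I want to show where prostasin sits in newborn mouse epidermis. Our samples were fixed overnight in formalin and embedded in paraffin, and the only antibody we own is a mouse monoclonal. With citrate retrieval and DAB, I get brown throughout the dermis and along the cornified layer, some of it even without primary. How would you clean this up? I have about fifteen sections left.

Most of this is probably your anti-mouse secondary binding endogenous IgG, which is plentiful in newborn dermis thanks to maternal transfer. I'd switch to a biotin-free mouse-on-mouse polymer kit, since ordinary serum blocking won't fix it. The cornified layer is probably a separate problem, as it binds antibodies nonspecifically. Endogenous peroxidase comes third, and usually marks blood cells rather than the whole dermis.

Spend two sections on diagnosis, both retrieved as usual and without primary. Give one DAB alone after your usual blocking, and the other the complete new kit. Brown in the first means inadequate peroxidase quenching (or melanin, if visible before DAB), while brown only in the second means the detection reagent is still sticking.

For staining, retrieve in pH 6 citrate for 20 minutes at 95°C, avoiding hard boiling, which lifts skin. Cool, quench with 3% hydrogen peroxide for 10 minutes, and apply the mouse IgG block for an hour. Use three sections to try your usual primary concentration and threefold and tenfold lower, following the kit's timings. Wash three times for five minutes in TBS with 0.05% Tween, never let sections dry, and keep DAB times identical. If a slide carries several sections, a hydrophobic pen lets you test each separately.

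Expect staining in the upper living epidermis, particularly the granular layer, often outlining cells. Distrust signal confined to the cornified layer. If everything is clean but blank, try pH 9 Tris-EDTA on two sections, one without primary. That leaves eight for the figure and a matched isotype control. Prostasin knockout skin is the best negative, if you can borrow some.

Before using any sections, confirm that the antibody recognizes mouse prostasin in paraffin, as many monoclonals were raised against the human protein. If it doesn't, or background persists, buy a validated rabbit antibody. RNAscope for Prss8 is another fallback, though it locates only the transcript.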